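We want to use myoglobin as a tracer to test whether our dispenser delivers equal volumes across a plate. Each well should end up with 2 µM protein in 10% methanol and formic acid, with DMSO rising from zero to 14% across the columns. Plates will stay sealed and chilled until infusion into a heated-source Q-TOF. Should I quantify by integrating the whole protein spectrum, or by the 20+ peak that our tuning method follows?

Evaporation would be most people's concern, but sealed, chilled plates take care of that.

I am more interested in the fact that the solvent changes along with the thing you are testing. When an analyte divides its signal among several peaks, one peak measures amount only while its share stays constant. A change of medium can alter that share with no material lost.

Your 20+ peak is only one part of the envelope, and your DMSO rises by column. If charge falls, that peak will fade across the plate while lower states grow, and you will blame a dispenser that may be working perfectly.

Charge can indeed fall. Although DMSO evaporates slowly and is often expected to supercharge, roughly 5–15% can lower the charge of acid-unfolded proteins in a heated source, by two or three near 15%. Compaction is the proposed reason. Other labs' results are mixed, so check on your instrument.

Take your first option. Hand-pipette 2 µM standards at each column's DMSO concentration, and record their whole envelopes with the final source settings. Calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z, to see whether it moves. Set the integration range to cover all of these envelopes, and compare each well with its matching standard, since total response may vary too. Flush, then rerun the DMSO-free standard to detect carryover.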